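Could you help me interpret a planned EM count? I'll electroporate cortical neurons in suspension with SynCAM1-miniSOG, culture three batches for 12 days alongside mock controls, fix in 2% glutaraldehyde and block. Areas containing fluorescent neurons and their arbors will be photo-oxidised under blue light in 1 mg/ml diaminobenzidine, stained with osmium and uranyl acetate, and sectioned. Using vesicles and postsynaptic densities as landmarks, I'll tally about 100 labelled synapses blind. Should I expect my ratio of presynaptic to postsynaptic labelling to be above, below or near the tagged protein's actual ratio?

I'll follow the label from the cuvette to the tally. My first worry is that postsynaptic cells might be harder to transfect or recognise, making the protein look presynaptic. But the DNA enters in suspension, before the culture's synapses exist, and each surviving neuron grows both an axon and dendrites. There is no separate postsynaptic population to miss, and any preference among neuronal subtypes would have to be extreme to hide one side.

Next, the protein travels to axons or dendrites, with some remaining in the secretory pathway or being degraded. That is part of its actual distribution. Glutaraldehyde holds it in place, and blocking suppresses background.

Then I choose fields, which could leave distant axon terminals behind. If I illuminated only the surroundings of rare, isolated fluorescent cell bodies, I could substantially favour postsynaptic label. Here, though, the areas include arbors, and after 12 days axons from other transfected neurons should cross them too, largely replacing those that leave. With reasonable transfection, I expect a modest bias at most.

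Under blue light, short-lived singlet oxygen polymerises diaminobenzidine close to the tag. Assuming the usual cytoplasmic fusion, the insoluble product stays on its own side of the cleft through staining and embedding. Could a naturally dark postsynaptic density hide weak label or mimic it? It could in borderline cases, but the mocks establish that baseline, and the deposit from visibly fluorescent protein should generally stand out. Vesicles independently tell me which side is which.

I would therefore expect your ratio to be near the actual one, provided your fields cover the outlying arbors as well as the cell bodies. A strong presynaptic excess would be believable. I would report it as a ratio of labelled synaptic sides for the tagged protein, since the tally does not count molecules.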